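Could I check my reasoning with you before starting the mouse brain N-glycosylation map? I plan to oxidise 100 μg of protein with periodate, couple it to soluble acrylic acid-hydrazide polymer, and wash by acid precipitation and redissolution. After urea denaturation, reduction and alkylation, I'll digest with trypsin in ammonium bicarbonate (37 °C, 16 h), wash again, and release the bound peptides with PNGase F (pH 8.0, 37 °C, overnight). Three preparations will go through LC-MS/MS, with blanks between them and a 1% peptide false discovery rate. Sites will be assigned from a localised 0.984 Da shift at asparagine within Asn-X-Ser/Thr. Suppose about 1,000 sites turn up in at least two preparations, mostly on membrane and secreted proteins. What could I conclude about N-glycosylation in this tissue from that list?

The evidence for each site has three parts: the peptide stayed on a polymer that binds oxidised glycans, it came off during PNGase F treatment, and it carries the expected Asn-to-Asp change within a sequon.

The main alternative is spontaneous deamidation, which gives exactly the same 0.984 Da shift. Two overnight incubations near pH 8 will cause some, especially at Asn-Gly, and neither repetition nor the 1% false discovery rate excludes it. To produce a false site, however, an unglycosylated peptide must survive the washes, contain a sequon and deamidate at that particular asparagine. Only roughly one asparagine in eight lies in a sequon by chance, and most deamidate slowly. Explaining much of a 1,000-site list this way would require thousands of deamidated background peptides, largely from abundant cytosolic brain proteins. The predominance of membrane and secreted proteins argues against that. A small false fraction, perhaps a few percent as a rough estimate, is more plausible, and its size can be gauged from the number of non-sequon deamidations in the same data.

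Uneven coverage matters more for what is missing. A site is seen only if its protein is extracted, its glycan is oxidised and captured, and its tryptic peptide suits LC-MS/MS. This makes absence uninformative but does not weaken the positive identifications.

The list would therefore support a reproducible, partial map of about 1,000 sites that are N-glycosylated on at least some copies of their proteins in mouse brain, with the distribution expected of the secretory pathway. It would not establish occupancy, glycan structure or cell of origin. Any individual site carrying an important claim, particularly an Asn-Gly sequon or one on a cytosolic protein, merits confirmation against a no-enzyme sample or by release in oxygen-18 water, but the map as a whole would stand.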